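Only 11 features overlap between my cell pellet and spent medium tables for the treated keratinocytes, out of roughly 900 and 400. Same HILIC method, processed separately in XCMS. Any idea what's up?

Most likely the matching is failing. Pellets and medium do differ, but shared amino acids and their adducts and isotopes should give you more than 11 hits. Separate XCMS runs produce their own feature IDs, m/z values and retention corrections, so joining on names or exact values misses almost everything.

Rematch within the same polarity at 10 ppm (20 for an older TOF) and 30 seconds, checking that both tables use the same time units. Better still, process the raw files together, with pellet and medium as separate sample groups, minFraction around 0.5 and gap filling. Keep normalization and statistics separate.

If overlap stays low, suspect retention shifts, since medium salts and injection solvent strongly affect HILIC. The quickest check is to extract phenylalanine (166.086), glutamine (147.076) and choline (104.107) from a positive-mode raw file of each type. Matching peaks point to processing, while displaced peaks point to chromatography. For those, match on mass alone, plot the retention times against each other and correct along the trend.

Weak or missing medium peaks suggest ion suppression, so try a fivefold dilution with the same final acetonitrile content as the pellets. Also check whether you subtracted fresh medium as a blank, which would remove many shared metabolites.

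If you need to reinject, run both types in one batch with a mixed pool for alignment.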